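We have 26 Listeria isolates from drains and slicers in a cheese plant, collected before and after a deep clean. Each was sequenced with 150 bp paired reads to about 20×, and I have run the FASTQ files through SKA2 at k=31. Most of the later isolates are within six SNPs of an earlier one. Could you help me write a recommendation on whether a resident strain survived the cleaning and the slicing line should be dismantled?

The usual approach is to compare those distances with a relatedness cutoff, but at 20× a default SKA2 run can miss more than half the true SNPs. It discards k-mers seen fewer than five times, which at this depth includes many real ones. Separate introductions can then look like one resident strain, so redo the distances before recommending anything.

1. Run `ska cov` at k=31 on several read sets, including the shallowest.
2. Inspect the fitted histogram and suggested cutoff. At low depth, the trough between the error peak and the genomic peak is a more sensitive choice. Expect about 3.
3. Repeat `ska build` from the FASTQ files with that `--min-count`.
4. Compare `ska nk` totals with the genome size. Too few split k-mers suggest dropout, and too many suggest errors or contamination.
5. Recalculate distances, examine each pair's missing sites, and see whether the links across the cleaning date hold at neighbouring thresholds.

Base the recommendation on stable links, allowing for roughly a tenth of SNPs still being missed. State the depth and threshold. If the decisive links keep changing, sequence those isolates more deeply before dismantling the line.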